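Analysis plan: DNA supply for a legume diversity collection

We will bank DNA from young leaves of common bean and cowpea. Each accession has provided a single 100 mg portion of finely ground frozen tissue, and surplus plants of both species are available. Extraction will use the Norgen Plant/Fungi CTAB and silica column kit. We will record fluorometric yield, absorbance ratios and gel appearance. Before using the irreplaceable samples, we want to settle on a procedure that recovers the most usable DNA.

The main decision will be lysis temperature. Accepting the standard 65°C could waste DNA, because young eudicot crop leaves often yield about half as much again with this kit when left unheated. Heat may extract polysaccharides that interfere with column binding. That explanation is unproven, and the response of these legumes is unknown.

For each species, we will divide ten surplus frozen powders into equal masses. One portion will be lysed at about 25°C and its partner at 65°C, both for ten minutes, with everything else identical.

We will estimate the fold change as exp(mean(ln(unheated yield / heated yield))) and apply a two-sided Wilcoxon signed-rank test to the log ratios. We chose ten pairs because five cannot reach significance at 0.05. Species will be analyzed separately, since the advantage can disappear or reverse between plants.

We will adopt room-temperature lysis wherever it raises yield while giving an intact high-molecular-weight band and A260/A230 near 2.0–2.2. A fall in both yield and A260/A230 with heating will be read as suggesting co-extracted contaminants.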